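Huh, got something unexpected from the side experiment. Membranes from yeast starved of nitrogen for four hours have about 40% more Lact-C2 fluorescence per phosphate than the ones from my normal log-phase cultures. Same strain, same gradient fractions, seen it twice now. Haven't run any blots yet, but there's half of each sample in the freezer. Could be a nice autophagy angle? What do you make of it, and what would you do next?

It's worth following up, but my first bet is that starvation has changed which membranes land in those fractions. Four hours without nitrogen remodels vacuoles and endocytic traffic, so the same density may now contain more PS-rich plasma membrane or endosomes. A real change in PS content or sidedness comes next, and neither need involve autophagy. Background could also differ, since PS-independent Lact-C2 signal on secretory vesicles can vary with growth medium, though that may not hold for your membranes.

Look first at raw fluorescence and phosphate separately. If you measure phosphate without extracting lipids, ribosome loss during starvation or altered polyphosphate could shift the denominator, so repeat it on a chloroform/methanol extract.

Thaw the saved halves once and divide them between that extraction and blots. I'd probe Pma1 for plasma membrane, Pep12 for endosomes, Vph1 for vacuoles, Dpm1 for ER, and Atg8. If the markers shift, profile the whole gradient. If they match, measure PS in the extract by TLC or mass spectrometry, since unchanged PS with more binding points to greater accessibility or background. Use fresh material for further binding assays, because freezing can disturb sidedness. To check background, grow PS-free cho1Δ cells under both conditions, with 1 mM ethanolamine in all cultures, and subtract each condition's own value.

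Then compare wild type with an atg1 deletion, fed and starved side by side, in three independent preps, confirming induction by GFP-Atg8 cleavage. Include a nonbinding Lact-C2 control, and check reporter levels if it is expressed in the cells. If the increase disappears in the atg1 mutant, you have your autophagy angle.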